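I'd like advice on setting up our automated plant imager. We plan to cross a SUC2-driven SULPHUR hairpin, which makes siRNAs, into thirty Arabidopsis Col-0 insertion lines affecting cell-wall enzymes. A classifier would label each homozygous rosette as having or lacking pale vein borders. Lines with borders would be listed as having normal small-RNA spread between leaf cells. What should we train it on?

A present-or-absent classifier would pass known movement mutants. The pectin mutants *pmr5* and *pmr6* have impaired transport between leaf cells but still show plain, if narrower, vein halos. Halos persist with SUC2-driven siRNA as well as artificial miRNA, so your hairpin carries the same risk.

Cross in an ATML1-driven artificial miRNA against SULPHUR, using one single-locus line with abundance near that of an established SUC2 miRNA reporter. It is made in the epidermis and bleaches the blade by entering the mesophyll. Train the software to divide chlorotic pixels by rosette pixels and flag partial regreening relative to the parent. If a flagged line has less miRNA, keep it until you have its mesophyll/epidermis ratio. A drop from the parental ratio points to poor movement.

Whether your particular mutants hide behind halos is unsettled. Before listing any as normal, compare carboxyfluorescein passage from the upper to the lower surface in matched mutant and parental leaves. Begin the ATML1 crosses, and train on bleached area.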